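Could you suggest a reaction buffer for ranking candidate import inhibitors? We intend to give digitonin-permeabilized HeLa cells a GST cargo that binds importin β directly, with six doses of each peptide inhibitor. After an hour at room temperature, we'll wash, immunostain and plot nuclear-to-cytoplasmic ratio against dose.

Your readout treats the structures around the nucleus as an inert container. Containers with plenty of surface tend to bind their contents, even when each contact is slight. The very soluble dye pyranine, for instance, releases protons more slowly inside neutral lipid vesicles, probably because it associates with their walls. Your cargo can likewise settle on cytoplasmic remnants. That would depress the uninhibited ratio and narrow your working range, so modest inhibitors could be missed.

Suppress the sticking with 0.01% Triton X-100, added to transport buffer with 1 µM each of cargo, importin β1 and NTF2, 2 µM Ran and an energy source. Nuclei can still concentrate cargo and shut out antibodies at this dose, and background is a little lower than with 1% BSA. That comparison rests on a single cargo and cell line, so validate it before screening. After a full incubation, with no detergent during staining, a PARP antibody should leave nuclei blank while labelling controls opened with 0.25% Triton. If so, keep the trace detergent in every well.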